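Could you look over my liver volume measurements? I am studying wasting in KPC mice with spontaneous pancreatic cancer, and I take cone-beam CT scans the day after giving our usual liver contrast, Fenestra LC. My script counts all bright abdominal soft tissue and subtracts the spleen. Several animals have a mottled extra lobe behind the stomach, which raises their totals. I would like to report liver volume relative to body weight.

Check that lobe first, because it may be pancreatic tumour. Despite poor perfusion, KPC tumours accumulate Fenestra LC by 24 hours, and some patches rival liver, so your script would count them.

Trace the liver by shape and position, match the mottled mass to ultrasound, and exclude all confirmed tumour before dividing by body weight. Waiting is unlikely to help, as enhancement can persist for at least six days. This uptake is only sparsely documented, so at necropsy scan the excised mass beside liver, spleen and kidney.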